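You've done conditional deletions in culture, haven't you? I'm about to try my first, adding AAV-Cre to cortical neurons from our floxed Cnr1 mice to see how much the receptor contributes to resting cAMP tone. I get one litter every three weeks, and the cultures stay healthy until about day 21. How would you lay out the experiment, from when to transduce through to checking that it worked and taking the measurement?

I haven't done bench work myself, but I'd transduce at 3 to 4 days in vitro and measure at 14 to 17, allowing time for existing CB1 to turn over.

Split each litter between AAV1 or AAV-DJ carrying hSyn-Cre-GFP and a matched GFP or inactive Cre control. Use the first litter to test 10,000, 30,000 and 100,000 genomes per cell, and take the lowest dose giving about 90% transduction. Include wild-type neurons with Cre once, since Cre itself can be toxic.

In sister wells, check recombination by PCR around day 10 and Cnr1 loss by qPCR at harvest. CB1 antibodies are often unreliable, so the best confirmation is that 100 nM CP55,940 no longer suppresses forskolin-stimulated cAMP.

Measure cAMP by HTRF in four to six wells per condition, normalized to cell number, avoiding a medium change beforehand. Run untreated wells for resting levels, plus wells given 100 µM IBMX for 15 minutes (or rolipram, which spares adenosine receptors). If the signal is too low, add 1 µM forskolin, though that is no longer resting tone.

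Include 100 nM to 1 µM rimonabant in both groups. A rise only in controls supports CB1 tone, even if compensation has masked the deletion's effect. Treat each litter as one replicate and plan on at least four, about three months' work.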